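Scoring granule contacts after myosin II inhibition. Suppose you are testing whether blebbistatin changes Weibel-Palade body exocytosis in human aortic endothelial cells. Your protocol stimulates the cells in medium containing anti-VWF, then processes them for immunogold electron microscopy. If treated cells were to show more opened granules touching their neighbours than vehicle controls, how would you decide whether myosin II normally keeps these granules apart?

Repeat the comparison with the antibody withheld until the cells are fixed. Anti-VWF is an active reagent on secreting cells. In HUVECs responding to PMA, it increases contacts only marginally by itself, but dramatically alongside cytochalasin E, which alone leaves them unraised. A quiet vehicle control therefore does not clear the antibody. The same has yet to be shown for blebbistatin or aortic cells, so check it as follows.

Set up blebbistatin and vehicle, each with and without antibody during stimulation. Check the pH of every medium, because pH 5.5 retains VWF and raises contacts in HUVECs with no actin drug present. Fix all four groups, then label external VWF using antibody and 10 nm gold. Have serial sections scored blind across three or more independent experiments.

If the excess persists without antibody, assign it to the treatment and use live imaging to see whether the touching granules really merge. If it appears only with antibody, describe it as antibody-dependent and give the antibody-free difference as the effect of blebbistatin.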